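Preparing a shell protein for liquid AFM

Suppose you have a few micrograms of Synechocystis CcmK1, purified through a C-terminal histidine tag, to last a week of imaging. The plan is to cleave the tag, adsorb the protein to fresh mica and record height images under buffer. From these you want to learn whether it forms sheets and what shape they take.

Keep the tag. Deposit 50–100 ng in 2 μL of 10 mM phosphate or MES, pH 6.5, with 300 mM NaCl and no magnesium, and allow 15–30 minutes for adsorption. Tagged CcmK1 forms a mosaic of dished patches. Cleaved protein needs magnesium and roughly eightfold more material, and its sheets are flat, so cleavage both drains your stock and changes your answer. Which shape is native is unsettled: mica may flatten a curved sheet, or the tag may help bend a flat one. Use the tagged stock, and describe the shape as that of tagged protein on mica.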